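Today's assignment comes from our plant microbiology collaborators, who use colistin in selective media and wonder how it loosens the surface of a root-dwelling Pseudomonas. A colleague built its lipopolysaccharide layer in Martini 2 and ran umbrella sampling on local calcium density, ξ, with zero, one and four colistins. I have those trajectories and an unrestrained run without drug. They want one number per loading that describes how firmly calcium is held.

The natural first move is to confirm convergence, fit F = k(ξ − ξ₀)² + c around each minimum, and hand over the stiffness k. But this force field can freeze the headgroup region, water included, as calcium leaves. Added colistin shifts the onset toward milder depletion, so k could rise even if the drug really loosens calcium. Frozen windows can pass convergence tests.

My fits will therefore wait. Using an equally long closing stretch of every window, I'll draw time-averaged top views of calcium, core sugars and headgroup water separately. Crisp water spots in place of a smear are the clearest warning. I'll also average the lipid A phosphates' root mean square fluctuations and plot them against ξ, with the unrestrained run as my baseline. A drop that accompanies sharper maps locates each loading's onset.

Only the range where every loading stays fluid is worth interpreting. If k simply tracks freezing, I'll tell them the effects are inseparable. Our lipid may behave differently, and real polymyxins do order these membranes, so I'll repeat the diagnostics atomistically with and without colistin.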